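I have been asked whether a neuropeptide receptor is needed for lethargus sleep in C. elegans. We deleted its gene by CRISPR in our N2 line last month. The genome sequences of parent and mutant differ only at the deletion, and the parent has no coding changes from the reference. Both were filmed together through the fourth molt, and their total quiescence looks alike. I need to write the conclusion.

A comparison between two strains measures the effect of every genetic difference between them. That causes trouble when a mutant brings extra variants along. The stock-center ceh-17(np1) strain, for instance, carries fln-2(ot611), and its quiescence deficit appears only after outcrossing. With such a stock, I would genotype and backcross before interpreting normal totals.

Our strains differ only at the deletion, and the sequences already show that fln-2 is intact. Backcrossing has nothing to remove, so I can compare the recordings directly.

For each worm, I will divide quiescent frames by all frames in ten-minute windows, then estimate the genotype difference with a confidence interval, using animals as replicates. I will also report lethargus length, bout durations and transition counts. Since totals say little about regulation, I will test whether sleep bouts lengthen equally after long motion bouts in both strains, allowing for repeated bouts within worms.

If those measures agree and the intervals exclude a meaningful deficit, I will conclude that the receptor is not required for normal lethargus quiescence under our conditions.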